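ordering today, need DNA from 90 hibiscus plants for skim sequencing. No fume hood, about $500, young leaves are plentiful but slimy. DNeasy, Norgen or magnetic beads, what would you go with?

I'd go with Norgen's plant/fungi DNA kit. Two 50-prep kits should be near your budget, though check the total with shipping, and they need no chloroform or hood. DNeasy usually costs more and can also clog with hibiscus mucilage. Beads are attractive if you already have a magnet and a proven protocol, but slime can make them clump and carry over.

The main trick is to use less leaf, about 30 to 40 mg fresh. Grind it frozen, add lysis buffer before it thaws, and include the RNase. With this kit, try the 10 minute lysis at about 25 °C instead of 65 °C, since heat may dissolve more mucilage and hinder column binding. After the lysis and ice steps, spin for 5 minutes at full speed and load only the freely flowing liquid onto the filter. If it still strings from the tip, halve the tissue or scale up the buffers proportionally. Elute in 50 to 60 µL.

You'll only have ten spare preps, so try six first, using your two slimiest plants at 20 and 40 mg unheated, plus 40 mg of each powder at 65 °C in case hibiscus does better with heat. Check them by Qubit and gel against your sequencing provider's requirements. Skim libraries generally need little DNA, so favor purity over yield.

If the eluates remain viscous, dilute them and do a SPRI bead cleanup, which your provider may offer. For potted plants, a day or two in the dark before sampling helps reduce starch.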